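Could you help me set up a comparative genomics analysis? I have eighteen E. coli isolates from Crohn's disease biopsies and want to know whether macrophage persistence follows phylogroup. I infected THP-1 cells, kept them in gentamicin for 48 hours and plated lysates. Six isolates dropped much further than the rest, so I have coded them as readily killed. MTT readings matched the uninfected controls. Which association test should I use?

Your cultures sat in gentamicin for all 48 hours, so any bacterium that left a macrophage alive was scored as killed. Those six isolates may simply exit more often. MTT averages over the well and can hide individual cells ejecting bacteria. Settle the phenotype before testing associations.

Repeat all eighteen with a baseline lysate, L0, and several harvests. Two hours ahead of each, rinse twice, plate the last rinse, and replace the medium without antibiotic. Then plate all the supernatant for S and the matching lysate for L.

Pilot each isolate by plating macrophage-free supernatant at intervals, since optical density is too insensitive for early divisions. If counts climb within two hours, use a shorter interval.

Calculate retention, L/L0, release, S/(S+L), and recovery, (S+L)/L0. Remove the "readily killed" label wherever release is high. Unchanged groupings after adding S prove little, because earlier escapees are already dead.

Then test retention and release as separate continuous traits, accounting for relatedness. How much of a deficit release explains is not established, so keep both explanations open.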